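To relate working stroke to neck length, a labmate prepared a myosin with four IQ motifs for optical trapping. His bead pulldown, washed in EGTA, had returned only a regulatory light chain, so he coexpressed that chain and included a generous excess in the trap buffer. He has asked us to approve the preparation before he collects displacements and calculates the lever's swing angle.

The angle calculation assumes a fully supported lever, which he has not established. Washing favors the tightest binder and can remove all calmodulin in EGTA, even when the functional neck carries mostly calmodulin in that buffer. Before trapping, he should compare pulldowns in 1 mM calcium and 1 mM EGTA. Regardless of the outcome, he should titrate calmodulin (0–10 µM) and regulatory chain into gliding assays, separately and combined. If calmodulin restores speed and surplus regulatory chain opposes it, he should provide the regulatory chain through coexpression only and trap in saturating calmodulin.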